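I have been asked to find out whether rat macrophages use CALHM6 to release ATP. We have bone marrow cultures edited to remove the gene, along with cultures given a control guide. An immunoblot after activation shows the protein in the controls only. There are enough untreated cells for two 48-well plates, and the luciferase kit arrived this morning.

My main decision is how to collect the ATP. Brief calcium removal works for CALHM1, but CALHM6 gives no detectable release that way, probably because it stays inside the cell until recruited to the surface. I need to collect for hours while the cells are being activated.

I will seed 150,000 cells per well in ordinary calcium-containing medium. Poly(I:C) at 50 µg/ml, LPS at 100 ng/ml and ARL 67156 at 1 mM go in together, the last to slow ATP breakdown. Unstimulated wells of both cultures get only the inhibitor. The plates then spend three hours at 37°C with no washes or medium changes, which would throw away the signal.

I will read the supernatants by luciferase against nanomolar standards in the same medium. The CALHM6 share is the stimulated rise in controls minus the stimulated rise in edited cells. LDH will tell me whether lysis contributed. These conditions rest on limited mouse evidence, so my first plate will be a rat time course that includes an ATP spike to check recovery.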